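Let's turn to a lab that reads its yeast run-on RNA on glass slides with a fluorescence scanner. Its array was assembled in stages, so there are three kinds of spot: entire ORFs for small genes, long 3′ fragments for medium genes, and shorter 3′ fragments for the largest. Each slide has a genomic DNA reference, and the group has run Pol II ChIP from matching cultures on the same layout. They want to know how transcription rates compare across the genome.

You might suggest dividing by the reference and sliding the three groups up or down until they join. The plot would certainly look tidier. But what happened to the slope inside each group? You haven't touched it. Run-on signal can keep falling with length much faster than polymerase occupancy does, and if you accept that as biology, you promote short genes over long ones. Run-on labeling is skewed toward 3′ ends before the RNA ever meets an array, so a different scanner offers no protection. ChIP skips that reaction, and we will assume its gentle slope is the true one.

Here is what you do. Divide by the genomic DNA on the same slide, normalize, and average your replicates. Please don't divide by length again. Take log2 of that result and of the coding-region ChIP, and turn both into z-scores using the genes they share. Write down the run-on log2 mean and standard deviation, or SD.

Now make three piles, one per probe design. In each pile, draw a lowess curve of z against ORF length for each assay. Try a 20% span, and go wider if it wiggles. You have six curves, and the gap within each pair, run-on minus ChIP, is your bias at that length. That gap is what you must remove. Why use curves? Because ChIP also sees inactive polymerases, and we want to keep real gene-by-gene disagreements.

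Your corrected log2 rate is (run-on z − bias) × SD + mean. Raise two to that power and rank.

The evidence for this comes from a single yeast membrane platform, so measure the fold error on your slides as 2^(bias × SD). If the curves overlap, leave the data alone. If you do correct, see that the trend follows ChIP with no extra jump at either boundary. Finally, ask whether Spearman correlations with H3K36me3 and an independent Pol II dataset are better than before.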